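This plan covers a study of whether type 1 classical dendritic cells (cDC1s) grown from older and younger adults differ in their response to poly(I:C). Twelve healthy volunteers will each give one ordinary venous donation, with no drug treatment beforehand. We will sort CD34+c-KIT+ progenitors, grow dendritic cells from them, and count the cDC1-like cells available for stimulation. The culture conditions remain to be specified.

The usual approach, cytokine pre-expansion followed by OP9/OP9-hDLL1 stroma, can fail here because non-mobilized progenitors may grow poorly at both stages. We will instead plate 1,000 freshly sorted progenitors per well directly on 2,250 irradiated human bone marrow mesenchymal stromal cells and 750 irradiated OP9-hDLL1 cells, with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. We expect roughly 100-fold expansion within two to three weeks, about ten times the OP9/OP9-hDLL1 yield, with proportionally more cDC1-like cells. Results vary between laboratories, so we will first compare both feeder mixtures in a pilot.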